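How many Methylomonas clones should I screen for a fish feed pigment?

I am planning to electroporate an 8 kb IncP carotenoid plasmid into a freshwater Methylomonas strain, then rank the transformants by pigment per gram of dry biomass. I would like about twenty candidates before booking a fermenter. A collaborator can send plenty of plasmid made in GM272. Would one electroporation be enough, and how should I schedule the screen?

You can't schedule the screen until you know your transformant yield, and that may hinge on which E. coli supplies the plasmid. GM272 is Dam⁻ Dcm⁻. Such DNA is often recommended for non-model bacteria, but in another methanotroph, Methylotuvimicrobium alcaliphilum, a plasmid that gives colonies from Dam⁺ Dcm⁺ TOP10F gives none from GM272 or from a host lacking just Dcm. The absent methyl groups may leave the DNA open to restriction, or those hosts may just make lower-quality plasmid.

That doesn't tell you which source Methylomonas will take. Even M. buryatense, a close relative of M. alcaliphilum, yields nothing on electroporation with TOP10-derived DNA. I would proceed as follows.

1. Transform some of your collaborator's plasmid into TOP10F. Purify it from both hosts in the same way, and check concentration and integrity.

2. Prepare one batch of Methylomonas cells. If you have no protocol, try the M. alcaliphilum one, which uses washes in autoclaved Milli-Q water, a 1.8 kV pulse in a 1 mm cuvette and a 12-hour recovery.

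3. Pulse three aliquots side by side, one with 1 µg of TOP10F DNA, one with 1 µg of GM272 DNA and one with no DNA.

4. Plate all the cells on selective medium. Tens of colonies per microgram is the top of the range in M. alcaliphilum, and at such yields a sampled fraction can easily miss them.

5. Do the comparison three times in all. Confirm colonies by PCR, because many Methylomonas strains are already pigmented.

6. Divide twenty by the mean number of confirmed clones per pulse from the better source, and round up. That estimates how many pulses you need. If both sources give nothing, revisit the conditions or use conjugation.

Then grow the candidates alongside an empty-vector control and rank their pigment content. Make your working DNA in the host that comes out ahead each time, and book the fermenter once you have the confirmed clones.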